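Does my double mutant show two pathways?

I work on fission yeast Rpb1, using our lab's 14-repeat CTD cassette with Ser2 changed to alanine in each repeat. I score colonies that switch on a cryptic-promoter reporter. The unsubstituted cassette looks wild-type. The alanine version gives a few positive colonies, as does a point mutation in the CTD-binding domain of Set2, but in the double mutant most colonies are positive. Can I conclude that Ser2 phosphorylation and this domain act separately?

Best answer: Such data can arise within one pathway, because your strain carries three mutations: the site, the partner and a CTD cut from 29 repeats to 14. Shortening can turn epistasis into strong synergy even when the cassette looks normal and the alanine mutant alone behaves alike at both lengths. How often this happens is unknown, so test it. Substitute every repeat of a full-length CTD at the endogenous locus, then compare wild type, both singles and the double. If that double resembles the stronger single, a shared pathway is supported.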